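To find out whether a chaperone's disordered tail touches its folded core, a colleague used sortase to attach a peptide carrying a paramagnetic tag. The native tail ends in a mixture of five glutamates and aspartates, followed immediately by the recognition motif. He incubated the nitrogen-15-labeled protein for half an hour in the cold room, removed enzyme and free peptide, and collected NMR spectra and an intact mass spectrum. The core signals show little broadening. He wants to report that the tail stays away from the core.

That report could mistake a missing tag for a missing contact. Untagged chains give unbroadened signals wherever their tails go, and this sample may consist largely of them. An acidic cluster directly before the motif can make ligation sluggish despite the disorder, and a short, cold incubation makes matters worse.

He should first deconvolute the mass spectrum and calculate conversion as product area divided by the sum of product, substrate and hydrolyzed protein areas. Solvent adducts, including acetonitrile at +41 Da, belong with their parent species. If much substrate remains, he should remake the sample as follows.

1. Rebuild the junction, which is the most important change. All five residues preceding the motif are acidic, so put one glycine between them and the motif, and preserve the customary glycine on its far side. A ten-residue glycine-serine spacer can finish in about half an hour, but would let the tag wander farther from the native tail. He should reserve it for a protein that cannot survive a longer reaction.
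2. Test a small batch at room temperature, using the actual tagged peptide at the concentration planned for the NMR preparation. Reasonable starting amounts are 50 µM protein and 10 µM heptamutant sortase.
3. Take a sample every 30 minutes for four hours and calculate conversion as above. With one glycine, high conversion should take hours even at a 200-fold excess of partner, and less peptide may give a slower or less complete reaction.
4. Prepare the full batch, stopping when product levels off, and verify its tagged fraction.
5. Compare the amide signals of a diamagnetic version with those of native protein. Unassigned residues near the junction remain unchecked, and matching shifts do not establish chaperone activity.

Support for this remedy comes from a narrow range of proteins and conditions, and charge has not been proved responsible, so his own time course should decide the incubation. Only a well-tagged sample will let him interpret weak broadening.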